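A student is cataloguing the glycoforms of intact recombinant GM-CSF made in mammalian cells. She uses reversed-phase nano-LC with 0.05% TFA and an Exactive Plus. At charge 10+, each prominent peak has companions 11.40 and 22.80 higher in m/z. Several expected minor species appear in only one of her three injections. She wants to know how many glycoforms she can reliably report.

**1. What are the companions, and how should she measure them?**

They fit TFA adducts, offset by n × 113.993/z for n = 1 to 3 at charge z. For strong, medium and weak glycoforms, she should sum the three largest isotope peaks across three leading charge states, repeat for the companions, and calculate adducted-to-unadducted ratios.

**2. Which changes will remove them?**

All Ion Fragmentation at 10 eV matters most. This collision-cell activation can strip about nine-tenths of the adducts even where 100 V of in-source CID does nothing. Halving TFA or mixing it with difluoroacetic acid leaves adducts. Combining the cell with 0.05% difluoroacetic acid alone nearly eliminates them, at some cost in separation. She must then reselect charge states and use 96.002 in the formula.

**3. What can she report?**

She can count clean, non-overlapping patterns exceeding a fixed threshold in all three runs, with tentative compositions. Support for this approach is limited, so she should test each activation mode on and off, watching both adducts and sialic acid loss (291.095 Da).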